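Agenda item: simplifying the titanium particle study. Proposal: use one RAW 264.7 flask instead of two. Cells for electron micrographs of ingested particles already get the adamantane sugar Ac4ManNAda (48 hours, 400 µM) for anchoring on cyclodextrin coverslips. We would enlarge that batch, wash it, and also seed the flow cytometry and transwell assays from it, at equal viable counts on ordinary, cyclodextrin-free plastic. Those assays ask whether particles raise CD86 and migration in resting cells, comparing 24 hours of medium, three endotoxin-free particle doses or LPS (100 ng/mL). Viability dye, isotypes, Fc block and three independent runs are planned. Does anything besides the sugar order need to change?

A cell in the shared flask spends two days in 400 µM of an acetylated, hydrophobic sugar before meeting any titanium. It takes up the compound, removes the acetyl groups and routes some into surface sialic acids bearing adamantane. That is a substantial exposure. At such concentrations, acetylated sugar analogues can disturb metabolism, slow growth and react with protein thiols, while altered sialic acids can change adhesion and inhibitory receptor signaling. In a macrophage, these are plausible routes to changed CD86 and motility, although activation by this particular compound is a risk rather than a certainty.

Washing removes free sugar but leaves the modified glycans and any response already underway. Ordinary plastic removes cyclodextrin anchoring, yet the cell still arrives with its altered surface and carries that history into the 24-hour challenge and through the transwell pores. Equal viable counts correct for cell loss without showing that the survivors are resting.

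Giving every arm the same pretreatment does not solve this. A raised baseline could hide a modest particle effect, and priming could produce a response that untreated cells would never make. LPS might work well in either case. Endotoxin-free particles exclude one source of false activation, and the viability dye, isotypes and Fc block address staining artifacts, but no arm reveals what the sugar did. Three runs would simply repeat the uncertainty. Demonstrating equivalence would require untreated cells across both assays, which is more work than the flask you hope to save.

Keep two flasks, split from the same parent culture. Give the sugar only to the microscopy cells, seed flow cytometry and migration from the untreated flask, and leave the sugar order at its present size.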